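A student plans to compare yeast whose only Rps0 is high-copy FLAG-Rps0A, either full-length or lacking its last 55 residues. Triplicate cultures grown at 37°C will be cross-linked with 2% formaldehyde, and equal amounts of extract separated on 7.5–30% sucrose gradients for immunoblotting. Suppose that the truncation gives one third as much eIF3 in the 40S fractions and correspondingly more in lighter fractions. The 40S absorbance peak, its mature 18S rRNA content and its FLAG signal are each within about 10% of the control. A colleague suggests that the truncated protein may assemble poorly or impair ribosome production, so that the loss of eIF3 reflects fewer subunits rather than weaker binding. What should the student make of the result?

My first thought is that the colleague's idea is reasonable, since Rps0 is needed for small-subunit maturation and a truncation could well cause trouble at 37°C. So how big a shortage would it take? If binding were unchanged and bound eIF3 simply tracked subunit numbers, I would need roughly two thirds of the 40S pool to be missing. The absorbance peak is within about 10% of the control. That leaves eIF3 per subunit at roughly 0.30–0.37 of normal, so subunit number explains very little of the drop.

Could the peak be concealing defective particles? Immature subunits containing 20S pre-rRNA sediment in much the same place, and subunits lacking Rps0 would still absorb. But mature 18S rRNA is also preserved, which argues against replacement by precursors, and the matching FLAG signal shows that the truncated protein is incorporated about as well as the full-length one. These measurements come from the very fractions that lost eIF3, so they are the right denominators even if total ribosome production per cell has changed.

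I also wonder whether eIF3 was simply degraded or lost during handling. Its corresponding rise in the lighter fractions shows that it is still present and has redistributed. Both strains receive the same formaldehyde treatment, and the loss of a few cross-linkable residues is an unlikely main explanation for a threefold change in a large complex with many contacts on the subunit.

I would take the result as good evidence that the last 55 residues of Rps0A promote stable association of eIF3 with 40S subunits under these conditions. The colleague's explanation does not fit the controls, and the student should report about a threefold reduction in eIF3 per 40S. Whether the tail contacts eIF3 directly or supports binding indirectly is a separate question for a binding assay with purified components.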